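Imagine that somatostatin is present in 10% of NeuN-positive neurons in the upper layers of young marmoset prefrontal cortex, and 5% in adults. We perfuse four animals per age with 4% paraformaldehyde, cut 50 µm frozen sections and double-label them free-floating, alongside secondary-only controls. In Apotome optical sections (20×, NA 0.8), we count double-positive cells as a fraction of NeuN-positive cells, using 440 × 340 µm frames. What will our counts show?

We would expect about 10% of NeuN-positive cells to be double-labelled in young animals and about 5% in adults. Because we count a fraction of neurons, any general spreading out of cells as the cortex grows affects numerator and denominator together.

What could undo this is overlap in depth. A 50 µm section holds several layers of cell bodies, and in an ordinary widefield image a somatostatin-positive profile above an unrelated NeuN-positive neuron could look like one cell. For that to erase or reverse a twofold difference, such false matches would have to be common, and more so in adults.

However, we are counting in optical sections. With an NA of 0.8, the Apotome isolates a slice roughly 2 µm thick, whereas neuronal cell bodies are roughly 10–20 µm across. Two cells stacked in depth will seldom occupy the same position in that slice, and a true double-positive cell shows somatostatin within the matching NeuN outline. Nearly all cortical somatostatin-positive cell bodies are themselves neurons, so there are also few non-neuronal ones to be falsely paired. Any remaining error should be small and similar at both ages.

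The straightforward expectation therefore holds. Individual frames will vary because each contains only a handful of somatostatin neurons, but pooling frames within each animal should give us values near 10% in the young group and 5% in adults, a decline of about half.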